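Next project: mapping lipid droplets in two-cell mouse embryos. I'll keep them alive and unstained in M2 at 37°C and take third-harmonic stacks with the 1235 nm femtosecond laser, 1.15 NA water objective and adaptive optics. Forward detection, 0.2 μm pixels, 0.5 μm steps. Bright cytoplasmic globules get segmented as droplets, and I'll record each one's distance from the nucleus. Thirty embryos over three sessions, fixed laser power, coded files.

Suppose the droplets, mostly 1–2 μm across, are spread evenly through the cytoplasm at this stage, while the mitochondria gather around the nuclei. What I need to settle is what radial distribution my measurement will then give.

Third-harmonic signal arises where optical properties change within the focus, so the main question is whether perinuclear mitochondria could be segmented as droplets. To create a false central peak, they would have to form globules of comparable size and brightness. Lipid against cytoplasm gives strong contrast, and 1–2 μm droplets are well matched to a focus roughly 0.5 μm wide and 1–2 μm long. Mitochondria are smaller and optically much closer to cytoplasm, so even when crowded they should mostly give weak background below the threshold.

Signal loss with depth could hide distant droplets, but the embryo is fairly transparent and under about 100 μm thick, and adaptive optics corrects much of the aberration. Any remaining loss should follow imaging depth more than distance from the nucleus.

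The measurement should therefore recover the even droplet distribution, with approximately constant density from the nuclear envelope to the cortex and no mitochondrial peak. Raw counts will rise with distance as the shells grow, then fall as the cell boundary cuts them off. Dividing each count by the cytoplasmic volume of its shell within that blastomere should give an essentially flat profile.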